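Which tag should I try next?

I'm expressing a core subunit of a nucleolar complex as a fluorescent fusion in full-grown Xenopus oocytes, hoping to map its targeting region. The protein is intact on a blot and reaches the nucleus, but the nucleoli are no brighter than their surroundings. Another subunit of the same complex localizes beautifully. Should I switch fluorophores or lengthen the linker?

Keep the construct and try embryos first. Your protein must get into nucleoli assembled long ago, where its sites may be full and turning over slowly. Partners can differ: oocyte nucleoli collect tagged Gar1 and Nhp2, but not detectably Nop10 or Dkc1, yet Dkc1 accumulates in embryos.

Inject 100–500 pg into one- or two-cell embryos and look after gastrulation, including fibrillarin as a positive control. Success isn't established for core subunits beyond Dkc1, so let that pilot decide. Start truncating only where the full-length fusion is clearly enriched.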